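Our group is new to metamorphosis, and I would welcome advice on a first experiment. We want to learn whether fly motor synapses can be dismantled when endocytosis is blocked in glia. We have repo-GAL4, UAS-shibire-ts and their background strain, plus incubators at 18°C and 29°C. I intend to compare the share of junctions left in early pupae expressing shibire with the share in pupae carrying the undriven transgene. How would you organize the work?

Use your three stocks to make all three pairwise crosses at once. The one missing from your proposal, repo-GAL4 × background, matters most. Those offspring fail to dismantle half or more of their muscle 4 junctions by 7 h at 29°C, whereas undriven shibire animals are almost normal. Leaving them out can make a mostly preexisting defect look like the result of your block.

Grow everything at 18°C, warm white pupae to 29°C, and score muscle 4 blind 7 h later in several animals per cross. If both controls have little arrest, proceed. If both have plenty, revisit staging and scoring. If the driver control is clearly higher, count only arrest beyond it toward shibire.

Should that leave little headroom, follow pupae through head eversion, recording it and gas bubble formation. Compare all genotypes by stage if doing so eliminates the driver's excess. Otherwise, try backcrossing or another glial driver, remeasuring the baseline because these fixes are unproven.

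Publish both controls, and make shibire versus driver-only your main comparison.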